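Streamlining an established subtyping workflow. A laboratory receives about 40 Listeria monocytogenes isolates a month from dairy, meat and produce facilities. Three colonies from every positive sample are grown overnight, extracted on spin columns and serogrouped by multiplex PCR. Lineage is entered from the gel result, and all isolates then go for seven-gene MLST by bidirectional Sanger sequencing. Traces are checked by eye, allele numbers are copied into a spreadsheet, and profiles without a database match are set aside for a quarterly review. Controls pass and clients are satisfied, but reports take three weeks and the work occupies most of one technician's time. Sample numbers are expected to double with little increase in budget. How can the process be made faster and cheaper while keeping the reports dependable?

Replace serogrouping and Sanger MLST with outsourced whole-genome sequencing in weekly batches, and stop fully typing duplicate colonies. Seven PCRs and fourteen reads per isolate often cost as much as a genome once labor is counted. Get quotes for 50-fold coverage with turnaround under ten days, aiming to report within two weeks.

- Keep picking and freezing three colonies, but retain the multiplex only as a cheap duplicate screen on crude lysates. Sequence one colony per pattern per sample, which can cut numbers by up to two thirds. This misses different strains sharing a serogroup, so sequence all three during source investigations.
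- Extract only the selected isolates, using plate-format beads with lysozyme, or choose a provider that accepts cultures.
- Call ST, clonal complex and cgMLST automatically through BIGSdb-Pasteur or commercial software, and export directly into the report to eliminate copying errors.
- Assign lineage from sequence, because gel patterns can misclassify lineages III and IV even when controls pass. IIb usually means lineage I, but lineage III sometimes carries the same marker, ORF2819, and can be common in fruit packinghouses.
- Review only flagged results, such as low coverage, contamination, assemblies outside roughly 2.8 to 3.2 Mb, fewer than 95% of core loci called, or disagreement with the gel.
- Handle unmatched profiles weekly, reporting a clonal complex and its lineage provisionally where six of seven alleles match a member. Otherwise, leave lineage unconfirmed until the isolate is placed in a tree with references from all four lineages. Quarterly review can hide a recurring new strain for months.

If genome quotes are too high, keep MLST for the selected colonies, using universally tailed primers, 96-well plates and automated trace calling. Where clients need only a fast clonal complex, published real-time PCR panels identify the common ones in a day, leaving the remainder for sequencing. Neither option resolves strains well enough to demonstrate persistence in a facility.

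Before switching, sequence 20 to 30 archived isolates covering your usual types and some unmatched profiles, and explain every disagreement. Include unmatched IIb isolates from produce sites, since their reported lineage may need correcting. Check whether your accreditation scope needs updating, and keep STs on reports so clients retain their history. Start by counting how often the three colonies differed in past records, which shows what the duplicate screen would save and miss.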